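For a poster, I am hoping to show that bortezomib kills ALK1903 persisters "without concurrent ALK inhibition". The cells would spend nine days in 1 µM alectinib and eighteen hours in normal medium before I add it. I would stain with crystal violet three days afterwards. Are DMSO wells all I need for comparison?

You also need an ALK blot. At eighteen hours these cells will still have low ALK phosphorylation, which returns by about a fortnight, and DMSO staining cannot reveal that.

When bortezomib goes in, lyse spare DMSO wells, untreated parental cells and persisters held on alectinib. Compare phospho-ALK relative to total ALK, and reserve your phrase for a signal near the parental one. With the low signal you should expect, repeat the blot on staining day and caption the poster "in alectinib-free medium, with ALK phosphorylation still low at dosing".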